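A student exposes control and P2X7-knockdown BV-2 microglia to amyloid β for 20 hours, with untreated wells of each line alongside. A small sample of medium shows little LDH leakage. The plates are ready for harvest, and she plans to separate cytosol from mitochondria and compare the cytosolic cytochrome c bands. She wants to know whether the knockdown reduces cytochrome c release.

**Why could her comparison mislead?**
Microglia appear to export released cytochrome c in microvesicles, with P2X7 promoting loading. Controls may therefore clear more from their cytosol, shrinking or reversing the difference.

**What should she compare?**
She should compare each line's mitochondrial loss, 100 × (1 − treated/untreated), using mitochondrial cytochrome c normalized to VDAC.

**Does low LDH justify discarding the medium?**
No, because intact cells shed vesicles. Evidence for this export is limited, so she should remove floating cells, pellet vesicles at 10,000 × g and blot them for cytochrome c.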